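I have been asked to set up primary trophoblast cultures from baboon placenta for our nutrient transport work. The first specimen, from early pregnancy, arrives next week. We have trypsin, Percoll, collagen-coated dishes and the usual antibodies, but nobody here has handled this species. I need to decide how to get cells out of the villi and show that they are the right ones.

I should digest repeatedly and discard nothing yet. In early rhesus villi, the plentiful, clean trophoblasts can emerge in rounds 4–8, so quitting at three to avoid stroma can waste them. That rests on one laboratory's experience, and baboon needs its own pilot.

At 37 °C, I will run two unagitated 10-minute rounds, in 0.1% and then 0.2% trypsin, followed by six agitated 30-minute rounds in 0.2%. Each supernatant gets serum to 10% and stays separate through pelleting, filtering, a 20-minute spin on 30%/65% Percoll, washing and plating on collagen.

After 24 hours, I will stain cytokeratin 7 (CK7), vimentin and nuclei together. Purity is 100 × (CK7-positive cells − double-positive cells) / total nuclei. The subtraction matters because the main early impurity in rhesus carries both markers and would pass on CK7 alone.

I will pool rounds that reach 90% and also yield, attach and thaw well. My signal to stop digesting will be falling yield or an observed rise in vimentin-only cells.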